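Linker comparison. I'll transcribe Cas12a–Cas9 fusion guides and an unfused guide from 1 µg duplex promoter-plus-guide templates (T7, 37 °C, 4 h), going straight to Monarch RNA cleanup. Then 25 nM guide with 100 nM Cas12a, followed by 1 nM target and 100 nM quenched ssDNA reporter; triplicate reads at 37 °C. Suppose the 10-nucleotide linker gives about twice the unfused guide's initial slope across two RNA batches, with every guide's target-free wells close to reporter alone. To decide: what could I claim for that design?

Our fluorescence reports cut ssDNA, whatever does the cutting, so let's ask what else could cut it. We skipped DNase treatment, and the column can carry over template containing the spacer sequence. Could that activate Cas12a? Duplex activation needs a PAM, and the template has the end of the repeat in that position, although stray single strands could bypass this requirement. But either template activation or contaminating nuclease would also light up the target-free wells. To explain a doubling, that background would have to rival the unfused guide's whole signal, and we see almost none.

Could we simply have more usable guide in one preparation? At 25 nM guide against 1 nM target, modest concentration errors should barely change how much target becomes occupied, though they could affect activation speed. Agreement across two batches also argues against a lucky preparation. If the design offered nothing, we would expect similar slopes.

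So we can claim that the 10-nucleotide-linker fusion gives about twice the target-dependent initial reporter cleavage rate of the unfused guide under these conditions, without appreciable extra background. Whether that reflects more activated complexes or faster turnover remains open, and claiming a lower detection limit would need a target titration.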